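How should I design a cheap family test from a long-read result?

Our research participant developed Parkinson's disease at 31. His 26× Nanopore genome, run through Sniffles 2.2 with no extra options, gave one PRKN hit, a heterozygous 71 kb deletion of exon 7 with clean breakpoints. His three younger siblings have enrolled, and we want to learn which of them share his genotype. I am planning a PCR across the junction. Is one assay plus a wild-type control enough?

That depends on his full genotype, which is still undetermined. If he has a second variant, your PCR would give the same junction band for a carrier sibling and one with both alleles affected.

Sniffles can call one deletion cleanly yet lose a bigger one in trans. For deletions longer than 50 kb, it wants central coverage under roughly 0.66 of the flanks, and a real heterozygous loss can miss that mark when coverage is patchy.

Before ordering primers, graph his binned coverage over PRKN plus a few megabases each way. Divide by the diploid baseline and double it to get copies. Then try `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This can bring back a filtered deletion, but it is permissive and lightly tested, so insist on matching depth and junction reads. Take plateaus at three or four copies seriously even without a call, because tuning and realigning may never recover large gains.

If you find another variant, phase it using reads or optical mapping, and test the siblings for both, using a dosage assay for a gain. One assay suffices only if his other exons have normal dosage and relaxed and small-variant calling reveal nothing else credible.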